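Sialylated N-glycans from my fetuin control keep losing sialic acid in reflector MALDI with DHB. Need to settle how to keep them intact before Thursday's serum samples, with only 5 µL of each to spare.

I'll stabilise the sialic acids by ethyl esterification, since the free acids fragment readily with DHB and the reflector exposes that decay. It also distinguishes linkages: relative to underivatised glycans, each α2,6 sialic acid gains 28.03 Da, while each α2,3 forms a lactone and loses 18.01 Da.

I'll add 1 µL of PNGase F digest to 20 µL of 0.25 M EDC and 0.25 M HOBt in ethanol and incubate for an hour at 37 °C. Then I'll add 20 µL acetonitrile, clean up on cotton HILIC tips and elute in 10 µL water. For positive reflector mode, I'll spot with 5 mg/mL super-DHB containing 1 mM NaOH to favour sodium adducts.

Fetuin goes first, before Thursday. Strong trisialylated triantennary peaks without broad metastable signals will mean it works. If losses persist alongside extra sodium adducts, the reaction is incomplete and I need fresh EDC and less water. Clean but undersialylated spectra would point to heat or acid earlier in the prep.

Releasing 2 µL of each serum in about 10 µL leaves enough for a repeat. I'll use PBS, because Tris and ammonium buffers can give side products. If the reagents can't arrive in time, I'll run a little desalted digest in linear negative mode with THAP and ammonium citrate, and freeze the rest.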